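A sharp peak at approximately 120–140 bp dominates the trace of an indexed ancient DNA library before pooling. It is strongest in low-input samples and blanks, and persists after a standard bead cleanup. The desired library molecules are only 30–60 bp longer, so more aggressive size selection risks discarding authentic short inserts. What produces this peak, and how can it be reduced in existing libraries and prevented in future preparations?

The peak is almost certainly adapter dimer, formed when adapters ligate to each other without an insert and then acquire full-length ends during indexing. It dominates when template is scarce because adapter is in huge excess, and it amplifies and clusters efficiently. Indexing primer artefacts are the other possibility. A peak in the PCR-only water control points to those or to carryover, whereas one appearing only in blanks that went through ligation points to adapter dimer.

For existing libraries, I'd use gel selection, since beads separate such similar sizes poorly. Keep half of each library back, pool those with similar dimer levels, and run them on 6–8% native PAGE, 3–4% agarose or a 3% Pippin cassette. Cut just above the dimer, aiming to keep inserts from about 30 bp, and try an expendable library first. Overamplified libraries need a single reconditioning cycle with fresh reagents beforehand, because dimers hide in slowly migrating heteroduplexes. Reamplify minimally afterwards, then check the trace and quantify by qPCR.

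If dimer is modest, or the library too precious to risk, sequence deeper and discard the dimers during trimming. A shallow run will show what that costs. Keep blanks out of the gel pool and sequence them at a low share.

For future preparations, titrate the adapter, starting with five- and tenfold dilutions for weak extracts, and choose the lowest amount that preserves the yield of molecules with inserts. Judge this on a trace as well as by qPCR, which counts dimers too. Use more extract if inhibition allows, avoid repeatedly thawing adapters, and clean up between ligation and indexing. Use a hot-start polymerase and set cycle numbers by qPCR to stop before plateau. If primer artefacts are responsible, lower the primer concentration too. For consistently poor extracts, a single-stranded protocol recovers more short molecules, although it still needs its adapters matched to the input.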